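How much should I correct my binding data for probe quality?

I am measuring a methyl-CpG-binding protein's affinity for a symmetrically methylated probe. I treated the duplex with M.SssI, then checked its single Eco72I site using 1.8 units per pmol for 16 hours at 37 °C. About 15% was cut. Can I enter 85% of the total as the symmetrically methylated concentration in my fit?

Best answer: First digest synthetic probes methylated on only the top or only the bottom strand, alongside unmethylated and fully methylated controls. Under your conditions, expect very roughly half of either hemimethylated probe to be cut, even with a methyl beside the cleaved bond. Unmethylated DNA cuts completely, while fully methylated DNA resists.

With a measured hemimethylated cut fraction h, incomplete methylation lies between 0.15 and 0.15/h. If h is 0.5, your probe is 70–85% symmetrically methylated. Fit at both limits, using your own h, because one half is only a rough guide.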